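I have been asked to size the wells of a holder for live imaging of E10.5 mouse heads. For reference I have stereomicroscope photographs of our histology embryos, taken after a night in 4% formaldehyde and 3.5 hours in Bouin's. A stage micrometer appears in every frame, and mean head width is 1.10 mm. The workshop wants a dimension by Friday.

Heads treated with Bouin's can lose just over a quarter of their linear size before any camera sees them. My micrometer cannot detect that, and allowing 10–20% would leave the wells tight. Assuming even shrinkage, I should divide by the fraction retained: 1.10/0.735 gives about 1.5 mm, before clearance. Formaldehyde–glutaraldehyde would cost under a tenth, though it would not guarantee shape. The factor rests on little evidence and labs disagree, so I will photograph a few heads before and after our fixation before anything is machined.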